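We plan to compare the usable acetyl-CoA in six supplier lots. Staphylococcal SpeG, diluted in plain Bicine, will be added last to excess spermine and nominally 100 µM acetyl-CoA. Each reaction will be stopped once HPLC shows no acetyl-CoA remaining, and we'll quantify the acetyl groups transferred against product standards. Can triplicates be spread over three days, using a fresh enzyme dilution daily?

Diluting an enzyme without a substrate that also regulates it can make its speed depend on its handling. SpeG is such a case, probably because polyamine primes it. For kinetics, you would keep polyamine in every dilution, pre-incubate and start with acetyl-CoA, or risk greatly understating its efficiency.

To distort your comparison, though, slowness would have to change the quantity measured. You stop only when the limiting substrate is gone, so a sluggish enzyme transfers the same amount and merely takes longer.

Go ahead over three days with the dilution as planned. Run all six lots and the standards each day, and treat day as a block in the analysis.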